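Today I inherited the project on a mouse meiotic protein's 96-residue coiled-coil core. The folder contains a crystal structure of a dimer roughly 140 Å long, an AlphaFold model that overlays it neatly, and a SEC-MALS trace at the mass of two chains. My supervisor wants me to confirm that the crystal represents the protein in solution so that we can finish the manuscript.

None of these measures shape in solution. Two hairpins would give that mass too, and AlphaFold could share the crystal's packing preference. I need SEC-SAXS on the wild-type dimer peak. I will take length from the endpoint of P(r), and cross-sectional radius from the slope, −Rc²/2, of ln[qI(q)] versus q², staying below qRc ≈ 1.3. Around 140 Å and 8–9 Å would back the crystal, while around 70 Å and 10–14 Å would suggest a folded-back, four-helix dimer. Until then, I can claim only that the prediction resembles the crystal.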